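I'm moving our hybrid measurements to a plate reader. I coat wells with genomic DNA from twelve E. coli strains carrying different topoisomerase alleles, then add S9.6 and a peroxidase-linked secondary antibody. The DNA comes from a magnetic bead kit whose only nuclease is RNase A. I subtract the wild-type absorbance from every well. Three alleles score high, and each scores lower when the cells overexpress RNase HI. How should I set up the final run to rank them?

What stands out is that RNase A is your only nuclease. It can leave double-stranded RNA behind, and S9.6 will bind that in a well just as on a membrane. Your top alleles may carry the most, and overexpressing RNase HI can reduce it along with hybrids. Neither that response nor subtracting wild type secures the ranking.

Give each strain, including the overexpressors, its own blank:

1. Dispense two matching aliquots, starting with about 300 ng each, into RNase III buffer.
2. Put about 2 units of RNase III in aliquot A. Put the same amount plus RNase H in B.
3. Allow three hours at 37°C, then recover the DNA by phenol/chloroform extraction and ethanol precipitation.
4. Coat equal quantities on one plate and read within the linear range.
5. Rank the alleles by absorbance A minus absorbance B.

B should read close to an uncoated well. If it stays high, strengthen the digestion, and leave that residue out of your hybrid estimate. Regard close ranks cautiously, since this is a semiquantitative measure of hybrids that withstand purification.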